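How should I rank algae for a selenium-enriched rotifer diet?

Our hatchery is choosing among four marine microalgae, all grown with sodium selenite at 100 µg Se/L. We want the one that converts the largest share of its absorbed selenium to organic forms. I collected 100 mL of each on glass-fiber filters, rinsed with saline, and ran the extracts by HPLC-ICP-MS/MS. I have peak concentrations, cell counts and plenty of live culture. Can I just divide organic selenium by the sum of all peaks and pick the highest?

Harvest again before ranking, because your denominator probably includes selenite that was never absorbed. Just 10 µL of your medium holds 1 ng of selenium, and an entire sample may contain only tens to hundreds of nanograms. Saline dilutes that liquid but can leave selenite attached to cells, and filters can retain much more than pellets do. A good converter with a sticky surface could come last.

The essential change is to centrifuge and put phosphate in every wash, where it probably displaces selenite from surface sites.

1. Make 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and keep it on ice. Leave out calcium and magnesium, which can precipitate phosphate.
2. Pellet each culture at 5,700 × g for 20 minutes at 4 °C.
3. Resuspend in the cold solution in a 5 mL tube. Spin at 3,800 × g for 10 minutes at 4 °C and discard the liquid.
4. Wash twice more, then freeze the pellet immediately in liquid nitrogen.

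These settings are workable but not optimized, and few species have been examined. Calcified or fragile cells need particular care. For each alga, divide one pooled culture among one, two and three washes, both with and without phosphate. Measure selenite and organic peaks per cell in the extracts, checking selenite by standard addition. A selenium-free saline rinse is not enough, since attached selenite may never enter it.

Look for selenite approaching a plateau while the organic peaks stay level. If selenite is still dropping, try a fourth wash. If organic peaks drop too, suspect leakage or lost cells and adjust salinity or spin force.

Now calculate your ratio on replicate cultures and rank them. Describe the remaining selenite as putative and wash-resistant, because retention time cannot establish its identity and washing cannot establish its location.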